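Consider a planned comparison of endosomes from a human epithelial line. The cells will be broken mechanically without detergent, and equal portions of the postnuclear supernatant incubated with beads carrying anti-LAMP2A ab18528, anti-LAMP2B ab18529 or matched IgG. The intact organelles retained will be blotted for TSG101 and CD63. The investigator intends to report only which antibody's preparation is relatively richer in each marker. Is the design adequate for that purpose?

The controls an immunocapture needs depend on the claim it must support. Difficulty arises when ab18529 is used on lysates to name binding partners of LAMP2B, because it also precipitates substantial LAMP2A. Such work calls for a LAMP2A-specific blot of the eluate beside IgG, and shared partners remain unassigned if capture is mixed.

Here the objects captured are whole endosomes, and the claim concerns only how two preparations differ. Used without detergent, these antibodies do enrich different populations. Anti-LAMP2B yields relatively more TSG101 and VPS4B, while anti-LAMP2A yields more CD63 and Rab31. A difference of this kind holds even if the populations overlap. The investigator is asserting neither that a preparation is pure nor that a marker binds either isoform, so cells lacking LAMP2A are unnecessary.

The ordinary procedure therefore applies. Process the samples in parallel, run them on the same blot with input and IgG lanes, and quantify each marker within the linear range using consistent normalization. The investigator should proceed as designed and report the relative enrichment of TSG101 and CD63 under the name of each capturing antibody.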